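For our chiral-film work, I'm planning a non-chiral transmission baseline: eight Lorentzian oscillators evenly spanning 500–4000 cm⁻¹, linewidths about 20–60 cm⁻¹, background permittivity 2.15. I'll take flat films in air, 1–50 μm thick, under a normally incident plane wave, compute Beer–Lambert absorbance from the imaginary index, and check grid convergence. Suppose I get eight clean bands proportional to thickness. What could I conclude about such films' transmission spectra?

I'll follow the light from the incident wave to the reported absorbance. At the front face, the background index is √2.15, or about 1.47, so roughly 3.6% reflects without entering. Near strong resonances the index changes, and that reflection changes with it. Inside, some light becomes heat, which is the only loss my Beer–Lambert calculation counts. A flat, homogeneous film scatters nothing sideways. At the back face another 3.6% reflects, and whatever survives the round trip interferes with the directly transmitted wave.

Is that enough to matter? Interference depends on amplitudes, so between bands the transmission swings from 100% to about 87%, or roughly 0.06 in apparent absorbance. The fringe spacing is 1/(2nd), about 3400 cm⁻¹ at 1 μm, 340 cm⁻¹ at 10 μm and 68 cm⁻¹ at 50 μm. Thin films therefore get a curved baseline, while thick ones get peaks about as wide as my absorption bands. With oscillators 500 cm⁻¹ apart, there should be ample transparent space for these fringes to survive.

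To ignore them, I would need every band of interest to be far above 0.06. The strengths aren't specified, but as a rough example, an imaginary index of 0.01 at 1000 cm⁻¹ gives only 0.055 in a 10 μm film. Stronger bands suppress the internal echoes at their centres but add reflection distortions.

Finally, my number is 4πkνd/ln 10, which is proportional to thickness by construction. Grid convergence cannot recover light that the formula omits.

I could therefore conclude only that I have calculated the single-pass absorption consistently. The actual transmission spectra should show the eight bands on thickness-dependent fringes, with altered heights and shapes and no exact proportionality. For the baseline, I would use the Airy formula or a transfer matrix with the full complex index, reporting T, R and 1 − R − T separately.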